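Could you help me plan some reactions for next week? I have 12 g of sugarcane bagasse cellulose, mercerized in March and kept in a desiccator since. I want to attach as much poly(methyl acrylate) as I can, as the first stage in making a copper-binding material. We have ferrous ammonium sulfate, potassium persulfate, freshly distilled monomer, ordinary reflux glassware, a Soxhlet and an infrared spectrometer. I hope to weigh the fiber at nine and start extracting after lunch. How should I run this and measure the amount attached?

Weigh your fiber the previous morning, because it needs a day in water before it meets the initiator. Drying probably shuts the pores of mercerized cellulose. On your present schedule you could gain just a few percent in mass, where fully swollen fiber might approach double its weight.

On the first day, put 0.5 g portions into 100 mL of water each, recording the exact dry masses. Stir gently at room temperature for 24 hours. Reserve some dry portions as controls, with replicates of both treatments. Support for this soak time is thin and bagasse may differ, so try longer periods afterward until the result reaches a plateau.

On the second day, keep each soaked portion in its water and attach a condenser in the fume hood. Give the controls their water just before starting. Warm to 40 °C and add your two salts at a 1:1 molar ratio. You will have to find the dose, but a few millimolar each is a reasonable first try. After 10–15 minutes of stirring, add monomer dropwise to 0.24 mol/L and heat at 55–65 °C for two hours. You can leave air in the flasks. Avoid open beakers, which lose monomer and may not share that tolerance.

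Next, rinse the products with water, give them 72 hours of Soxhlet extraction with acetone, and dry them. Extract again to make sure the mass is stable. Subtract the initial dry mass from the final one, divide by the initial mass and multiply by 100 to obtain percent grafting. The ester absorption near 1735 cm⁻¹ should be stronger than in your mercerized stock, whose residual hemicellulose can also produce a band there.

If the soaked portions disappoint, look for a cool bath, insufficient persulfate, shortened heating or an altered liquid-to-fiber ratio. Any of these can remove most of the yield. Leave nitrogen until last, and do not assume that less iron will help.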